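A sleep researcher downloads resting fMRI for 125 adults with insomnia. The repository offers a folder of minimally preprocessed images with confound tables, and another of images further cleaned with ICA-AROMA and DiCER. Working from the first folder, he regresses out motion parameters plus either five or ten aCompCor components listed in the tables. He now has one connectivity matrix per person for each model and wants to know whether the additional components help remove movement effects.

**Question 1. Does anything in these images' history require him to repeat the denoising?**

Nothing does. Repetition would be needed to benchmark the procedure behind the second folder. There, ICA's random starting point influences what is discarded, and DiCER builds on the altered residuals, so even a whole cohort's score moves from run to run. He would have to regenerate those images about ten times and give the average score and its range. His own inputs, however, come from before that stage. Regressing tabulated columns out of fixed images is deterministic, and one run per model is sufficient.

**Question 2. Which calculations give him the scores?**

He should keep the participant list, parcellation and filtering identical for the two models. Taking one edge at a time, he correlates its 125 connectivity values with the 125 mean framewise displacements to obtain QC-FC. He then reduces each model's edges to a signed mean, which shows overall direction, and a median absolute value, which shows typical size without cancellation.

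Next he computes Spearman's correlation between edge length and QC-FC to see whether movement affects short and long connections differently. He also measures how distinctly established networks, such as the default mode network, stand out. Extra regressors use up degrees of freedom and can remove neural signal along with noise.

**Question 3. How does he decide whether ten components beat five?**

He uses an ordinary paired bootstrap. He samples 125 people with replacement, scores both models on those people, and subtracts the five-component median absolute QC-FC from the ten-component value. He does this 2,000 times and takes the central 95% of the differences. An interval wholly below zero favors ten components, provided the distance and network checks remain acceptable. An interval spanning zero means that a benefit has not been shown. Either conclusion can be reported from the matrices he already has.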